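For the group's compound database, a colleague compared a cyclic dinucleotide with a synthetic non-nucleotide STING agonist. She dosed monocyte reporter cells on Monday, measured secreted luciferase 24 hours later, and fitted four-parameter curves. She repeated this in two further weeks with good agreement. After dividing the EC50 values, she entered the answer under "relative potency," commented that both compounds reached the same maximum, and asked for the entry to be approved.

The entry needs a time attached. Her work establishes a reproducible 24-hour ratio, but neither reproducibility nor equal maxima shows that it holds at another hour. With an accumulating reporter, early sampling favors the quicker agonist and late sampling favors the slower one. The discrepancy can exceed tenfold, although there is too little evidence to predict it for this pair.

She should obtain whole curves at 8 and 24 hours side by side, adding two logs of dilution and making sure the weaker early signal still defines the top and bottom. For each compound, she should divide the early EC50 by the late one, then compare the logarithms of these two shifts in a paired test across independent repeats. A phospho-STING time course over the first few hours, corrected for loading, will show whether onset differs. Each compound's 24-hour EC80, labeled as such, gives equally effective doses.

Similar shifts justify one entry covering that interval. Unequal shifts call for more time points and a separate entry for each. Meanwhile, the record should warn that other incubation times could give a very different gap.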